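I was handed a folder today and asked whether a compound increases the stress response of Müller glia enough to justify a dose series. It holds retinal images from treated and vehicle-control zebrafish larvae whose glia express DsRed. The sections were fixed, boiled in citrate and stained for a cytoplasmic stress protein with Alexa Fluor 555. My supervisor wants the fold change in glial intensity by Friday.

Before dividing anything, I need to know what is red. DsRed can come through boiling, so my ratio might simply compare transgene brightness, inventing a drug effect or hiding one. These images cannot yet justify a dose series.

I'll restain both groups in far-red, outline glia with DsRed, and calculate the ratio after subtracting matching no-primary controls from this line. Since other groups get differing results, I'll also image unstained sections before and after boiling at the original exposure. I'll trust the old measurements only if the red falls to that of boiled non-transgenic siblings.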